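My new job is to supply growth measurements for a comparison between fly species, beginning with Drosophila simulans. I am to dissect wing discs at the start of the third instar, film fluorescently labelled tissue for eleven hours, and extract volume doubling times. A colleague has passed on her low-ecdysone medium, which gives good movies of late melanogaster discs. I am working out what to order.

Her recipe was proven on old discs, and mine will be young. They could slow down while looking healthy, and I might call that a species difference. Larvae enzymatically clear adenosine, which can restrain proliferation, so I will order adenosine deaminase and start at 8.3 ng/ml. Its reported benefit is qualitative, and I cannot assume it transfers to simulans. I will therefore culture siblings with enzyme or vehicle from dissection and compare late volume gain and mitoses before trying insulin or believing any plateau.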